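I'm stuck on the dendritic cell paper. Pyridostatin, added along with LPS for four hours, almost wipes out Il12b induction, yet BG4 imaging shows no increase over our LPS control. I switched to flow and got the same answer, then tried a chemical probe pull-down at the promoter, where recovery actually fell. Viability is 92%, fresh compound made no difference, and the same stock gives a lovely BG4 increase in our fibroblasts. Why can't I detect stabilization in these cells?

My best bet is the LPS co-treatment. In macrophages, LPS given with or before pyridostatin can prevent the BG4 increase even though cytokines are still suppressed, and your dendritic cells may do the same. The cause is unsettled, but stabilized G4s may shut down transcription, removing the single-stranded DNA that lets G4s form. Imaging and flow would both miss that earlier engagement.

The pull-down fits too. LPS alone can raise G4 recovery at an induced promoter, so shutting it down looks like a loss. Pyridostatin could also occupy the sites your probe needs.

Run vehicle, pyridostatin, LPS and both together, measuring BG4 at one and four hours. Make pyridostatin versus vehicle, without LPS, your primary comparison. An increase shows stabilization in these cells at that dose, though not during co-treatment. If you need it in stimulated cells, try pyridostatin for four hours before LPS, with a matched vehicle pretreatment, and remeasure Il12b. Check Il12b promoter accessibility by FAIRE-qPCR alongside. Reduced accessibility could explain the lost recovery, while an open promoter favours competition.

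The other serious possibility is that Il12b suppression doesn't involve a promoter G4. Measure p65 nuclear entry at 30 minutes, Tnf and Nfkbia transcripts, and gamma-H2AX, since good viability excludes neither impaired signalling nor DNA damage.

If it remains ambiguous, try an unrelated ligand such as PhenDC3 and a promoter reporter with the G4 disrupted. Until then, I'd report that pyridostatin suppresses Il12b induction without attributing it to promoter stabilization.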